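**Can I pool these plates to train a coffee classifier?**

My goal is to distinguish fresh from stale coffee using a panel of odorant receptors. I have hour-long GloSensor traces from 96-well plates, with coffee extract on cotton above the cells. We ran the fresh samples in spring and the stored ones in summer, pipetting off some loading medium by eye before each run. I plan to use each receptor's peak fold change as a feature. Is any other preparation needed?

Your classifier could learn how much medium you left in each season. Going from 50 µL down to 20 µL can remove around two thirds of a response, even though less liquid ought to speed vapor delivery. Fold changes won't reliably fix this, because dim baselines inflate them.

Collect the training data again with a measured 50 µL per well, and put fresh and stale samples together on each plate. For every receptor, include unstimulated wells also holding 50 µL. Your feature is the maximum over time of stimulated minus unstimulated luminescence. Hold out entire experimental days for validation.

Keep the old plates as exploratory data. Their volumes are unknown, and there is too little evidence for a universal correction anyway. To learn how sensitive your panel is, vary the fill by 10 µL at a time, including above 50 µL while the cotton remains clear. Use blanks at each fill, scale to the corrected 50 µL peak, and do at least three independent runs. Then fix one volume for both training and future samples.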